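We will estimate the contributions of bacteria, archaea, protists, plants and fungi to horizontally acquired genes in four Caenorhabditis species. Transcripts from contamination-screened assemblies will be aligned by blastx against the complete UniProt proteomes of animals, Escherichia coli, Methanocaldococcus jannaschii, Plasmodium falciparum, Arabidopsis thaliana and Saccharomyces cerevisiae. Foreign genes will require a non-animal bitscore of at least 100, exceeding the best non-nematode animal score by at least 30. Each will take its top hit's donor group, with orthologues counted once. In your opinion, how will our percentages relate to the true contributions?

A top hit need not be a gene's closest relative, because unequal evolutionary rates can reorder similar scores. With broad sampling, that often just exchanges one member of a donor group for another, leaving the group percentages fairly stable. Here each group has only one representative, so every change of winner changes the donor group, and the real donor's relatives will often be absent altogether.

The errors would cancel only if the five proteomes represented their groups about equally well, and they do not. Arabidopsis offers roughly 27,000 protein-coding genes, including many of bacterial ancestry acquired through the plastid. E. coli offers roughly 4,300, a tiny part of bacterial diversity. Saccharomyces has roughly 6,000 and lacks many enzymes of filamentous fungi. Plasmodium is a specialized parasite with divergent, compositionally biased proteins, making it a poor proxy for soil protists, while Methanocaldococcus is a thermophilic methanogen with roughly 1,800 genes.

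A gene acquired from a soil bacterium but absent from E. coli will therefore either fail the threshold or be credited to another group that has a homologue, quite often plants. Fungal and protist genes face the same two outcomes. Both dropout and reassignment depend on the donor, so converting counts to percentages does not remove them. Since single species lack much of their groups' gene repertoires, the effect could readily change the ranking. Contamination screening and counting orthologues once do not address it.

The percentages will largely reflect the chosen reference proteomes and will not reliably estimate the true contributions. Plants will probably be overstated, and protists and bacteria probably understated, although the net error for each group cannot be known in advance. The search should be repeated against many diverse proteomes per group, with donors assigned from supported gene trees, ambiguous cases left unassigned, and stability checked by subsampling the references.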